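Dear student,

Splitting an essential yeast gene between two plasmids is meant to reveal how its protein works in pieces. Without selection for both plasmids, however, whole protein can return overnight. Cells that reassemble the gene probably outrun their struggling neighbours.

Counting viral DNA in T cells has a related weakness. Wait a week and the count falls, probably because cells with active viral genes are outgrown. Either way, the assay describes whichever cells multiplied best, rather than those present initially.

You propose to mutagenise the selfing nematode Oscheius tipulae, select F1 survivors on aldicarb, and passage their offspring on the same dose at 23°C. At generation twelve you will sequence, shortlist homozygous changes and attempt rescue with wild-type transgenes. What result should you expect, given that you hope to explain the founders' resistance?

Twelve generations give unburdened descendants ample time to prevail here as well. You may get a true-breeding line rescued by one gene, even if its founder needed two. Two recessive losses of function can cooperate as heterozygotes. If one later protects as a homozygote, a partner in an essential gene can dwindle like the split yeast gene, and aldicarb won't ensure its retention. I only suspect this in Oscheius, since even the C. elegans evidence is slight.

Please save and sequence the earliest unbackcrossed descendants alongside the parent, keeping heterozygous calls. Recreate the rescued gene's mutant allele too. If the founder needed a partner, single heterozygotes should fail at the original dose, while the right double heterozygotes should yield survivors.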